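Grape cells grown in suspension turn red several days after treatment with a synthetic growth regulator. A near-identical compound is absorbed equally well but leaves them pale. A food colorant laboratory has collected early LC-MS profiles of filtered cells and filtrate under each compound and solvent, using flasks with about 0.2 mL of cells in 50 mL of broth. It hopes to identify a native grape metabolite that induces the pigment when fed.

The broth has 250 times the cells' volume. Exporting an amount n lowers cellular concentration by n/0.2 but raises broth concentration by only n/50. An inducer could therefore fall clearly inside while barely registering outside. Keep changes of either sign, integrate their raw filtrate peaks without a cutoff, and favor outside rises without discarding undetected candidates.

Changes also found in pale cultures cannot suffice for reddening, so give first rank to those unique to the effective regulator, however modest. Export remains a hypothesis with little precedent behind this ranking, so feed each leader at several doses and measure pigment and survival.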